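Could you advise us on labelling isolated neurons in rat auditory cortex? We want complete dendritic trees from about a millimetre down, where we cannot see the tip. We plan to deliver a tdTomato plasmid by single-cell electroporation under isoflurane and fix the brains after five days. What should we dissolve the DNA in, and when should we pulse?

Remember that pores wide enough for DNA also admit whatever carries it. A carrier resembling extracellular fluid might then disturb the cell's ionic balance, although nobody has established this mechanism.

Blind electroporation in mouse cortex can fail completely with saline or ACSF while cell detection works perfectly well. That evidence is from one laboratory, and tadpoles tolerate such solutions, so for rats I can only suspect that saline would leave you with blank sections.

Start with potassium gluconate internal solution, using 125 mM gluconate and only 10 mM NaCl, with HEPES, ATP and GTP, at pH 7.3 and 290 mOsm. Include 50–300 ng/µl plasmid. Halt at an 8–10% resistance rise, release pressure, and pulse only after recording spontaneous or evoked spikes. Before committing more rats, process two or three brains, which should show labelled neurons at some of your logged sites.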